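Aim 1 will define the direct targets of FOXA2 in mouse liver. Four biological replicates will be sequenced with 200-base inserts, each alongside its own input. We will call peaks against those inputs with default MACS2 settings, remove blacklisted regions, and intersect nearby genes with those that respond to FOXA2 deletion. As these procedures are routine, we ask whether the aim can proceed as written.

Review: Variation between animals, the customary objection, is reasonably met by four replicates. My reservation is that a correction is applied throughout, and its effect is never examined. Corrections are measurements too, and one that sets the expected background too low will promote noise to significance without any sign of failure.

In this aim the inputs set MACS2's local expectation. They can produce several times as many calls as the ChIP alone, probably because thin or uneven coverage underestimates the ChIP background. Genes that respond indirectly to the deletion could then acquire a nearby peak and be labelled direct. Support for this effect is slim, enough to justify testing inputs but not abandoning them.

Before proceeding, drop the assumption that matched input necessarily protects against false peaks, and add a run without it. Use `--nomodel --extsize 200 -q 0.05` and the same blacklist for both runs, and report their counts and overlap. Assess input-only peaks apart from shared ones, for summit height over flanking ChIP coverage and for forkhead motifs relative to matched random regions. The input should stay if its additions hold up, or if it chiefly removes artifacts. If it chiefly adds flat, motif-poor calls, use the no-control list, strike out sites with matching input pileups, and confirm that established targets survive before annotating.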